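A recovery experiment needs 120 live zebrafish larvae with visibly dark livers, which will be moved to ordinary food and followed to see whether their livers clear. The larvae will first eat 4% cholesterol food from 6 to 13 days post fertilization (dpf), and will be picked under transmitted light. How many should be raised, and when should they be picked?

The share of cholesterol-fed larvae with dark livers depends on the schedule before viewing. Call that share d, and let s be the fraction surviving to selection. Raising N larvae supplies N × s × d usable animals, so N = 120 / (s × d).

Picking at 14 dpf seems natural, but d is then only about two thirds to three quarters, after either a meal or a 24-hour fast. You would need roughly 160 to 180 survivors, and would follow only the subset that looked dark early. A richer diet does not solve this, since about a third of fed larvae remain clear even on 8% cholesterol.

After a 48-hour fast, at 15 dpf, d approaches one and N falls to a little over 120/s. Equally fasted controls stay clear, so darkness still reflects the diet.

It follows that you should feed twice daily through 13 dpf, keep siblings on matching food without added cholesterol, and fast both for two days. Raise modestly more than 120/s on cholesterol, pick at 15 dpf, and start the recovery clock then.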